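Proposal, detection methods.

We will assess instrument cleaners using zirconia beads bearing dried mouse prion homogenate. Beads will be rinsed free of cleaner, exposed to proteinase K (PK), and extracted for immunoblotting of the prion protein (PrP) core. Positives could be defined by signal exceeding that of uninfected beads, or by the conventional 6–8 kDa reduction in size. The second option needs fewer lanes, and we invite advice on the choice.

Colleague's review.

One might fear that leftover cleaner will inhibit the protease, but your rinse addresses that. My concern is that the second definition carries a fixed criterion into a setting unlike the one that produced it. Real cases altered by their surroundings then drop out before anyone examines them. Brain imaging has this problem when EEG equipment darkens part of a scan: a brightness threshold discards sound cortex, and the gap is read as inactivity.

Here the surroundings are the bead surface, and the threshold is the size reduction. On steel, resistant PrP can come through digestion weakened but unshifted. I cannot say that zirconia does the same, but if it does, the second definition will overstate cleaning.

Please adopt the first, and add a pilot to settle the band pattern. Dry and wash infected and uninfected beads identically, and run them and their source homogenates with and without PK. Begin at 25 µg/mL for 30 minutes at 37°C. The infected homogenate should shift, while the uninfected samples should go from clearly visible to blank. Titrate PK if they do not. With those controls met, report surviving PrP on infected beads as resistant regardless of any size change.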